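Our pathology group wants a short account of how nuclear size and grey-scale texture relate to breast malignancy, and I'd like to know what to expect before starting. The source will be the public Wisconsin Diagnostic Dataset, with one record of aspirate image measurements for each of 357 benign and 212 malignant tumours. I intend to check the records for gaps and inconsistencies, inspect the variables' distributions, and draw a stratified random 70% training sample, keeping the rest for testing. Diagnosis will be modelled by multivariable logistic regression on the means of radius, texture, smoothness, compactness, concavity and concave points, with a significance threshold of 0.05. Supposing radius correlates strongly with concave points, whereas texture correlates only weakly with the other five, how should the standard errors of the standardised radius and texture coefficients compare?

A coefficient's precision depends on how much its predictor varies independently of the others. Standardising removes the difference in units but leaves that overlap intact. As a rough illustration, if the other predictors explain 80 to 90% of the variance in radius and 10 to 15% of that in texture, the variance inflation factors are 5 to 10 and about 1.15. Standard errors scale with their square roots, giving a ratio of about two to three.

That comparison assumes everything else cancels. Sample size does, because both coefficients come from the same 398 or so tumours, including about 148 malignancies. The logistic weighting cancels less exactly, since most information comes from tumours with intermediate fitted probabilities, whose spreads and correlations differ from those of the whole sample. Reversing the order would require radius to retain more independent variation than texture among these borderline cases. That is unlikely: radius separates the diagnoses strongly, so its range narrows near the boundary, while texture retains much of its spread.

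A few atypical tumours could also pull on the fit. However, malignancies with extremely large nuclei will be predicted confidently and correctly, and so carry almost no weight. Unusual, misclassified cases matter more, but they would have to alter the relative information roughly fourfold or more to erase the expected gap. A handful is unlikely to do so in a sample this size, and Cook's distances would identify any candidates.

The standardised radius coefficient should therefore have the larger standard error, roughly two to three times that of texture. This reflects the difficulty of separating size from the accompanying changes in contour. It does not imply a weaker association with malignancy, and both coefficients may well be positive and significant.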